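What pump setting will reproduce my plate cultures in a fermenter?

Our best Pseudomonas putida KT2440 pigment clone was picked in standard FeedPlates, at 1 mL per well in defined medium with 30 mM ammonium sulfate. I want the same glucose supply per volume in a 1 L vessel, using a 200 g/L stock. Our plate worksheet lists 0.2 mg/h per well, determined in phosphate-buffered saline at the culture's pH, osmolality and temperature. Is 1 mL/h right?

That would probably feed about twice the measurable glucose your clone had. Your medium contains 60 mM ammonium, which the saline lacked. In standard plates, ammonium lowers delivery until it bottoms out at about half near 20 mM, possibly by reacting with glucose as ammonia. One high-release formulation largely escapes this.

Run your plate with uninoculated medium, assaying three wells per time point and weighing for evaporation. Fit the linear region to mass = v × time + burst. With v in mg/h, set the pump to v × 1000 / 200 mL/h, probably near 0.5. Pumped glucose needs no further ammonium correction.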